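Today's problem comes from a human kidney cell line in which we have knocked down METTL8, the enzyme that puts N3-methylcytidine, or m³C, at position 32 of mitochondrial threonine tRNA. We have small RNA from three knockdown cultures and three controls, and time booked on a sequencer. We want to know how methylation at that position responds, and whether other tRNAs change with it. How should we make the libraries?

You will detect m³C as a copying error, so your reverse transcriptase must insert a wrong base and keep going. You might nominate HIV-1 RT for its sloppiness, or RT-1306, which was evolved for m¹A. Neither credential tells you what happens at m³C. Start with ProtoScript II. Although it descends from M-MuLV, it tends to stop there less than HIV-1 RT and miscopy slightly more than either candidate.

Add a synthetic m³C spike-in, ligate the 3′ adapter, and demethylate two-thirds of each sample with AlkB D135S for two hours at 25 °C. Split the rest into untreated replicates. Copy everything in the supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and then 16 hours at 35 °C. Ligate the second adapter to the cDNA.

Now divide non-C calls by coverage. Begin by accepting sites with at least 20 reads and 20% mutation that AlkB at least halves, and compare their rates between cultures.

The enzyme ranking rests on one sequence context, and better HIV buffers might alter it. Your spike-in lets you check.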